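In adult mice lacking claudin-11, the tight junction proteins ZO1 and occludin still colocalize near the basement membrane in testis sections, although ZO1 is fragmented in whole-mounted seminiferous tubules. The Sertoli cells, which normally seal these tubules, lose their close membrane contacts, and even antibody-sized tracers leak through. Reading basal colocalization as intact junctions would miss this severe defect.

The likely explanation is that sections cut the junctional mesh edge-on, hiding breaks. Alternatively, whole-mount preparation may fragment ZO1 in already weakened junctions.

Whether the mismatch occurs in other mutants, treatments, ages or species isn't established, so check before calling their junctions continuous. In a few experimental animals and age-matched controls, section one testis for ZO1 and occludin, and whole-mount the other. This recipe works:

1. Remove the fresh testis's capsule and tease the tubules apart in phosphate-buffered saline (PBS).
2. Digest with 1 mg/ml collagenase for 5 minutes at room temperature, then wash.
3. Fix for 5 hours at 4°C in PBS with 1% paraformaldehyde and 2 mM CaCl₂, then wash.
4. Permeabilize for 25 minutes in PBS with 0.25% Triton X-100 and 0.05% Tween 20, then wash.
5. Block for 1–2 hours in PBS with 5% bovine serum albumin, 10% fetal bovine serum and 0.1% Tween 20.
6. Stain for ZO1 overnight at 4°C. Wash, apply secondary antibody for 1–2 hours, wash and mount.
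7. Project confocal stacks of the near wall. Blind to group, look for continuous cell outlines versus fragments.

If adult controls look broken, troubleshoot the preparation first. If only experimental whole mounts look broken, stop inferring continuity from cross-sections. To exclude handling damage, try sections grazing the wall of undigested tubules, looking for breaks that controls lack. If both views look abnormal, sections can screen for that defect. If both look normal, report continuous ZO1.

Sections remain right for judging a protein's depth, its clear loss or displacement, and tracer entry. In claudin-11 knockout sections, ZO1's overlap with the junction protein JAM1 falls, and its normally partial overlap with claudin-3 disappears. Stain for both as well as occludin. Fresh-frozen 8 μm sections, air-dried for 30 minutes, work. Fix them in 95% ethanol on ice for 30 minutes, then acetone for 1 minute.

Continuous ZO1 does not prove a seal. To test sealing, prepare 10 mg/ml sulfo-NHS-LC-biotin in PBS with 2 mM CaCl₂. Inject 15 μl (10 μl for small testes) between the tubules of separate, freshly removed testes. After 30 minutes on ice, fix, section and stain for biotin. Call the barrier sealed to this tracer only if it stops at the junctions.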